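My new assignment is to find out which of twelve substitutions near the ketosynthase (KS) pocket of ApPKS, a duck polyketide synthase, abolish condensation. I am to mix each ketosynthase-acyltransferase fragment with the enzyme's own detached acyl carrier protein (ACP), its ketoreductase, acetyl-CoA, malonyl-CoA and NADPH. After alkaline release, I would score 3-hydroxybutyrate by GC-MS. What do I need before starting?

I need a wild type that gives a signal, and this design won't supply one. Detached ApPKS ACP accepts substrate but gives no detectable condensation product with its own KS fragments. Longer incubations and different ACP boundaries don't help. *E. coli* ACP does give product, so that is my screening carrier. Otherwise all twelve variants would look dead.

I'll begin with wild type and both carriers, each at 100 µM of the phosphopantetheine-bearing form. Mass spectrometry will tell me whether they are loaded and whether the KS picks up acetyl. Should either step fail, I'll first try extra active acyltransferase or carrier preloaded by the transferase Sfp. A catalytic cysteine-to-alanine mutant must lose the product, or I could be measuring host enzymes.

Two blanks would send me to check the ketoreductase, then to distrust my KS fragment and try full-length protein. With a synthase whose own carrier worked, I'd keep that carrier.

My scores will describe a single condensation rather than native rates. That answers the question, so I'll screen with *E. coli* ACP.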